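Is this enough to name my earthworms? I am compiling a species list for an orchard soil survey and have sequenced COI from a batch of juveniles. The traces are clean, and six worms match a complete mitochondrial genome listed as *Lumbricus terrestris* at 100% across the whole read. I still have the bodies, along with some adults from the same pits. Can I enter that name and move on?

Not yet. Your worms match that record, but its name could be wrong, however complete the genome is. List the plausible local species, including the lookalike *L. herculeus*, and collect several COI sequences from independently identified vouchers of each. A species without references cannot appear as a competing hit, so fill gaps using expertly identified adults. Trim everything, including the mitogenome, to your amplicon and build a bootstrapped tree. Trust the hit only if it and your worms cluster with verified *L. terrestris*, apart from the alternatives. Otherwise, leave the name provisional.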